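Dear colleague,

Activating mutations are meant to open the protein vinculin so that it can form droplets with talin. The usual mutant yields none, because two latches keep vinculin shut and it loosens only one. Both must be released.

Likewise, bacteria missing their receptor for the iron carrier transferrin can grow normally on it, probably by scavenging released iron through another transporter. Tighter iron restriction exposes their handicap. In each case, a backup disguises the importance of what was removed.

That brings me to your proposal.

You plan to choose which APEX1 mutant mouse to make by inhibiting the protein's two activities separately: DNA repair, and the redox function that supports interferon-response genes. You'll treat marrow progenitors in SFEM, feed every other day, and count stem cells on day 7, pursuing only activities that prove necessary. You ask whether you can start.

Your count cannot reveal a backup either. SFEM contains albumin and promotes differentiation and inflammatory cytokines, which probably serve as your second latch or spare transporter. Repair inhibition will register, redox inhibition won't, and you would abandon a worthwhile mouse.

Please revise first. This medium masks the interferon-linked requirement, and a stronger dose won't recover it. As with the bacteria, change the surroundings. Run both inhibitors and vehicle in low-inflammation 0.1% polyvinyl alcohol medium alongside SFEM, using the same donors. With 5 µM E3330 as your redox inhibitor, expect about half as many stem cells in the albumin-free cultures.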